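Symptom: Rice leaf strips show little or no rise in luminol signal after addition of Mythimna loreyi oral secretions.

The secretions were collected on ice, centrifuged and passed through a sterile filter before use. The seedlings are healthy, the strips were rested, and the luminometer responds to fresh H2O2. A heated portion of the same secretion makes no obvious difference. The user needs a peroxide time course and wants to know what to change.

**Likely cause:** The secretions are suppressing light emission, which happens even at 1:500. A burst may be present but invisible. The inhibitor appears to be small, so spinning, filtering and heating are unlikely to remove it. Diluting sacrifices elicitor activity.

**Remedy:**

1. Dialyze unheated, cleared secretions using a 3.5 kDa membrane. Start with an overnight run in abundant cold water, changed several times.
2. Recover the material inside the membrane.
3. Dose rested strips at 1:100 by adding (assay volume / 100) × (final sample volume / original sample volume).
4. Read at baseline and roughly one, three and five hours, with water controls. Convert to H2O2 using standards and deduct the baseline.

**Verification:** Omit tissue and read water, crude and dialyzed samples at assay strength, five minutes after adding either 2 µM H2O2 or none. Divide each sample's signal increase by that of water. If the dialyzed value stays well under one, continue dialysis and calibrate in that preparation. Confirm that it still activates tissue.

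**Caution:** Small elicitors may be lost, so attribute responses to the high-molecular-weight fraction.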